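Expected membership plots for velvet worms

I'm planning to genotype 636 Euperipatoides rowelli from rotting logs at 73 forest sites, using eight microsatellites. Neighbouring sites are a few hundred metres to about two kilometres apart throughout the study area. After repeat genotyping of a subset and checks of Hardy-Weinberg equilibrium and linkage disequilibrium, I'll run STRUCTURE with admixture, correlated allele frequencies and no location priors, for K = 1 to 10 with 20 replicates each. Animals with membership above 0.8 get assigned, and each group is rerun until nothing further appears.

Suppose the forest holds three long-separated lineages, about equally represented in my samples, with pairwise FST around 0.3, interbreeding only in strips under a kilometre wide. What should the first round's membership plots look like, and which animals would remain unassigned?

STRUCTURE looks for groups whose allele frequencies leave each close to Hardy-Weinberg and linkage equilibrium. Under the admixture model, it estimates the fraction of each animal's ancestry drawn from each group and displays that as a coloured bar. With FST around 0.3 and roughly 210 animals per lineage, eight reasonably variable microsatellites provide a strong signal.

The program can also cut a smooth gradient into apparently discrete groups, especially when widely separated patches are sampled and the intermediates are missed. That would require gradual change across large sampling gaps. Here the sites run throughout the forest at spacings of two kilometres or less, and the lineages you describe really are discrete, with sharp transitions between neighbouring sites. Isolation by distance within them would not displace those much larger differences in the first round.

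At K = 3, with animals ordered by location, expect three blocks of nearly solid colour and similar width. Most animals should have membership of roughly 0.9 or more in their own lineage, and replicates should agree closely apart from swapped colours. At K = 2, two lineages will usually be merged, and which pair may vary among runs because they are about equally divergent. The likelihood should rise steeply up to K = 3 and then improve much less. Higher values will subdivide a block or add slivers of extra colour while leaving the main boundaries in place.

The unassigned animals should be a small minority, mainly from sites in the contact strips. First-generation hybrids will be near 50:50 and first backcrosses near 75:25, although with eight loci some backcrosses will exceed 0.8, as will most later ones. An occasional pure animal with missing data or widely shared alleles may also fall short. Where a strip lies between two sampled sites, you may see an abrupt colour change with no hybrids at all. Everything else passes into three well-defined groups for the second round.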